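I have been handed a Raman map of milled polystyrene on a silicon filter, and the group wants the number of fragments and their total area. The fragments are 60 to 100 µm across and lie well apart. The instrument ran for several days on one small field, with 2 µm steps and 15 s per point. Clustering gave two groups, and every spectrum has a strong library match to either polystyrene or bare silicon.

Could this map read low? That happens when short exposures leave weak spectra unassigned, erasing rims and whole fragments. I would then count and size from a validated optical image and identify each fragment with one longer central spectrum. Labs report mixed results on that loss, which an optical overlay can check.

Here, though, each point had 15 s, the steps were fine, and every pixel is identified. Nothing was dropped for weak signal. I will count the connected polystyrene regions and multiply their pixel total by 4 µm².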